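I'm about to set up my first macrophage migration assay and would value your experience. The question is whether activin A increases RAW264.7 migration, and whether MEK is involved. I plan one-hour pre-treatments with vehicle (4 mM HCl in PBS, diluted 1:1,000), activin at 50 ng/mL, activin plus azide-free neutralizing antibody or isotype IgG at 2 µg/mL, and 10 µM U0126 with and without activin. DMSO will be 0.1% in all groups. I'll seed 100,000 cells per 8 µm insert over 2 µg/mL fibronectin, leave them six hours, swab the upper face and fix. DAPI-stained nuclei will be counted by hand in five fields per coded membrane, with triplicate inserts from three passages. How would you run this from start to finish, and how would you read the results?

An insert counts cells that attach, squeeze through the pores and stay on the underside. Six hours is too short for much division, so the count mostly reflects movement and adhesion. With activin given as a pre-treatment, you are testing stimulated motility, since chemotaxis would need an activin gradient.

Could dying cells masquerade as poor migration? A treatment would have to kill a sizeable fraction within seven hours. Your acid ends up at 4 µM, which the medium buffers easily, the antibody has no azide, and every group shares 0.1% DMSO. RAW264.7 cells generally tolerate 10 µM U0126 for this long, so I would read the counts as migration.

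I'd use subconfluent, low-passage cells, lifted gently and resuspended in the same low-serum medium throughout. Mix activin with antibody or IgG about 30 minutes ahead, and give U0126 a similar head start on the cells. After the hour's pre-treatment, seed 100,000 cells per insert, keeping the treatments in both chambers because U0126 washes out. Check for bubbles under the membranes. At six hours, swab, fix in 4% paraformaldehyde for about 15 minutes, stain, and count five predetermined fields.

Average the fields and then the inserts, so that each passage gives one value per condition and n is three. Analyse log counts with passage as a block.

If activin raises counts, and the antibody reverses this while IgG does not, the effect is specific to activin. For MEK, compare activin's fold effect with and without U0126. If it shrinks or disappears while basal migration remains measurable, MEK activity contributes to the response. If U0126 lowers both counts proportionally, MEK supports general motility, but activin's boost does not depend on it. If activin does nothing, it has no detectable effect at this dose and time.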